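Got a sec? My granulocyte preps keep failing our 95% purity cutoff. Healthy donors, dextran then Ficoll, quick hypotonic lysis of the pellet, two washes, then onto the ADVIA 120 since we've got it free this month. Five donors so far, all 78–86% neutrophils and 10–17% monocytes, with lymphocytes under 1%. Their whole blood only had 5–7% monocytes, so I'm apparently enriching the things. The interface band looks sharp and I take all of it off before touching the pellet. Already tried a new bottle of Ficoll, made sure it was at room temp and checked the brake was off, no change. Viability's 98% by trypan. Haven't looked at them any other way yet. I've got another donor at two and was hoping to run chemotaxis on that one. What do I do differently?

Look at a stained cytospin before changing the prep, because I suspect those monocytes are misclassified neutrophils. The ADVIA classifies by size and peroxidase staining, and even gentle dextran or Ficoll isolation makes neutrophils release some myeloperoxidase. They then stain more weakly and drift into the monocyte gate, so a pure prep can fail your cutoff. Real mononuclear carryover would bring lymphocytes too, and you have under 1%.

Use leftover cells if you have any fresh enough, or today's prep. Spin about 50,000 onto a slide, or smear some in a drop of plasma, then Diff-Quik and count 200. It takes about 15 minutes. If at least 95% are neutrophils, run your chemotaxis. Score eosinophils separately, since they pellet too. Flow with CD66b, CD16 and CD14 also settles it, with monocytes being CD14 bright and CD66b negative.

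Meanwhile, compare your five preps' saved plots with their whole blood. A neutrophil cloud shifted left on the perox plot, with the baso (nuclear) channel still showing nearly all polymorphs, points to degranulation. For isolated cells, take the total count from the baso channel and disregard the automated differential, even if unflagged.

At two, keep lysis to 30 seconds or less and handle the cells gently in calcium- and magnesium-free buffer, since activation can alter migration without showing on trypan.

If the slide really shows monocytes, remove all the Ficoll above the pellet and move the cells to a clean tube before lysis, as monocytes cling to the wall. Immunomagnetic negative selection is the fallback.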